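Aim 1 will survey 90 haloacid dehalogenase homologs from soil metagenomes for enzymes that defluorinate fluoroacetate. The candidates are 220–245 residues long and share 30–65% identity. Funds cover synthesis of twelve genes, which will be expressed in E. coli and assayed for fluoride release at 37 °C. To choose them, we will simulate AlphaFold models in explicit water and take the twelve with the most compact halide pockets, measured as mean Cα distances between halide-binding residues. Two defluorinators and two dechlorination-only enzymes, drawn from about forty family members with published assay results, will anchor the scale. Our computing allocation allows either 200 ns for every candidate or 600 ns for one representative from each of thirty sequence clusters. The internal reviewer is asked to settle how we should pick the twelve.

The choice between 200 and 600 ns matters only if simulated pocket compactness predicts defluorination. The idea is physically reasonable, because fluoride is small and needs close stabilisation as the carbon-fluorine bond breaks. However, that stabilisation comes from side chains, whose positions Cα distances capture poorly. The relevant differences may be fractions of an ångström, comparable to typical model error and thermal motion, and at 30–65% identity backbone spacing can vary for reasons unrelated to activity.

Longer runs would reduce sampling noise, but would not repair a weak link between the measurement and catalysis. They would also leave sixty candidates unexamined, when a few substitutions could distinguish an active enzyme from its cluster representative. Shorter runs preserve coverage but rely on the same unvalidated score. The four anchors cannot establish it, since a meaningless score would rank both defluorinators above both other enzymes one time in six. Either scheme therefore risks spending all twelve genes on a nearly arbitrary ranking.

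The roughly forty assayed family members offer evidence tied directly to function, and the proposal uses only four. The candidates are similar enough in length and sequence for a useful alignment, with AlphaFold models helping in ambiguous regions. Residues that distinguish known defluorinators, especially around the active site, can therefore be scored in all ninety at almost no cost. The published set may contain few positives or mixed assay conditions, but that favours a simple scoring rule, and four anchors drawn from it are no better protected. The more serious risk is that sequence patterns merely track ancestry.

The recommendation is to choose the twelve by sequence comparison with the full characterised set, ranking on intact catalytic residues and defluorinator-associated positions, and to drop simulation as the selection step. Check the rule on known enzymes withheld along with their close relatives, and spread the picks across several high-scoring clusters. Confidence is fairly high that this is the better basis for selection, although the hit rate remains uncertain.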